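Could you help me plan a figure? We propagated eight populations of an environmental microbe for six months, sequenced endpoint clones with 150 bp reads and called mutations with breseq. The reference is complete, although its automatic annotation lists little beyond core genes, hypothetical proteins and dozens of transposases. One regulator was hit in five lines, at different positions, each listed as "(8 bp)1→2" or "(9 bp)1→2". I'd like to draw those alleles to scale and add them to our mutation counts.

The usual approach is to draw tiny insertions straight from the table, but that could omit a kilobase from each allele. Your transposases suggest insertion sequences, and breseq can report their arrival as only a target-site duplication. Here is my plan.

1. Provisionally score all five as element insertions, including the in-frame ones. Flag other one-to-two calls with recurring or known target lengths, setting aside likely slippage in existing repeats.
2. Check clipped reads and mates. Flanks entering opposite element ends support insertion, while reads crossing both adjacent copies and both flanks show a tandem duplication.
3. Amplify all five alleles and the ancestor with unique outside primers, allowing for several kilobases. Elements usually add 0.5–2 kb, occasionally over 3 kb.
4. Sanger-sequence both junctions for identity, orientation and repeats.
5. Draw each interrupted gene at its ancestral length plus the element plus one target, with the element between the repeats. Count it once, junctions included.

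We don't know how often length alone misleads, so label any untested sites as inferred.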